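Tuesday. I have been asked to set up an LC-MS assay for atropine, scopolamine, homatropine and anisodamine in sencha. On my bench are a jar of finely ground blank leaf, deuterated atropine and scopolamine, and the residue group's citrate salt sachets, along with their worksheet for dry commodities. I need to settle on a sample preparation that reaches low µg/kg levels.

What catches my eye is that these are bases headed into a buffer near pH 5. The neutral fraction is 1/(1 + 10^(pKa − pH)), which is under 1% even for scopolamine, at pKa 7.6. The worksheet will have me wet the leaf, but I should expect much weaker signals that way, probably because the cations settle into the aqueous phase.

So I will leave the water out. My 2.5 g portions get labeled standards, 20 mL of acetonitrile, a minute of vortexing and half an hour on the shaker, although anisodamine may gain nothing from shaking. Next come 1.6 g of salts, mixing, centrifugation, amine sorbent cleanup and concentration.

This choice has little replication behind it, so I want wetted portions alongside, with the same acetonitrile volume. For each version, I will divide the raw area from leaf spiked before extraction by that from extract spiked afterward. Corrected recoveries could flatter both. Water goes back in only if it earns its place. Later I must cross-check naturally contaminated leaf using acidified aqueous methanol.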